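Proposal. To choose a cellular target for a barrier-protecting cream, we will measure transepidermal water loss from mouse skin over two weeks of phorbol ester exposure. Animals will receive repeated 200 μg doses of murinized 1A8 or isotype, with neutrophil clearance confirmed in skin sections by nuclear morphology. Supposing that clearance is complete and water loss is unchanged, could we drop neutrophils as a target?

Review. Surviving tissue neutrophils would be the usual objection to a null result, but your histology covers that.

My concern is that only the intended change is being verified. When one contributor disappears and another becomes more plentiful, an outcome can stay put even though the first mattered. Here, surplus monocytes might damage the barrier in place of neutrophils, leading you to abandon a useful target. That effect on water loss is only a suspicion.

The surplus itself is a known risk: this antibody can remove virtually every neutrophil while driving up blood and skin monocytes, by an unknown route. Please add absolute counts of both populations, per microliter during dosing and per fixed skin area at termination. If monocytes increase over isotype controls, repeat with the weaker rat 1A8 and its matched control, verifying steady monocytes and substantial neutrophil loss in skin. A second null would argue against the target, whereas protection with rat antibody alone would suggest compensation.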